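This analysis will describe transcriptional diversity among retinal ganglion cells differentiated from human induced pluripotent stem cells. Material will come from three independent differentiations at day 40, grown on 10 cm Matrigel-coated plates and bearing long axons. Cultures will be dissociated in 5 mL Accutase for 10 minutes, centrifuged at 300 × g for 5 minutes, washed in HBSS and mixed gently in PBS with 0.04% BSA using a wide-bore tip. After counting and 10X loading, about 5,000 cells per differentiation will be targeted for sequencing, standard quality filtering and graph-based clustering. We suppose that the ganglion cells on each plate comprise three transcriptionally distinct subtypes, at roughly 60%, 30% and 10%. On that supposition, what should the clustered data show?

If this experiment gave a wrong answer despite good quality metrics, the likeliest culprit would be dissociation, because filtering cannot reveal cells that never reached a droplet. Detachment tears long axons, and a fragile subtype could die or remain tangled in clumps in all three differentiations alike.

The loss would, however, have to be strongly selective. Uniform death lowers yield without changing proportions, and damaged cells are largely removed by their low gene counts and high mitochondrial fractions. Halving recovery of the rarest subtype would reduce it to about 5%, still roughly 800 cells if all 15,000 were ganglion cells. Erasing it would require nearly complete loss. Ten minutes of Accutase with wide-bore mixing is mild, immature neuronal cell bodies commonly survive axon shearing over this interval, and nothing given suggests such a difference between subtypes. Extensive clumping would also be visible at counting.

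The data should therefore show three ganglion cell clusters at approximately 60%, 30% and 10%, each represented in all three differentiations. That means up to about 3,000, 1,500 and 500 cells per differentiation before filtering. Any progenitors or other retinal cells should cluster separately and be excluded from the denominator.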